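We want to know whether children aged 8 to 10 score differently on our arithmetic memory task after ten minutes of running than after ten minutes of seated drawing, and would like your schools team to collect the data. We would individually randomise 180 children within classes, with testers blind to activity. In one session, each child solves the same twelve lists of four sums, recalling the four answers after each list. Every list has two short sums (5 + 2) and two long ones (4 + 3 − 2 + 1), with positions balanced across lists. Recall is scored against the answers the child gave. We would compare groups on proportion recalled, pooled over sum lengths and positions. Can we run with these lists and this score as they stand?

The quantity sought is the difference in mean recall between two randomised groups, so the lists and score must leave room for a difference and treat both groups alike.

The first consideration is range. Four digits alone would be easy for many children aged 8 to 10, but here they must be held while further sums are solved. Allowing roughly three seconds for a short sum and ten for a long one, a list takes about 25 seconds, with intermediate totals competing with the stored answers. Early answers should therefore often be lost, while the last should usually survive. With credit for each of 48 answers, neither a ceiling nor a floor is expected to compress the comparison seriously.

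Next comes duration. Twelve lists, including recall, should take around seven to ten minutes. That is short enough to sample the immediate aftermath of running, and both groups face the same opportunity for practice and interference between lists.

Sum length could matter because a long sum late in a list delays recall of earlier answers, whereas a long sum at the start delays none. This would complicate a comparison of recall for long and short sums. However, every list contains two of each, positions are balanced, and all children receive the same lists, so the pooled group comparison has the same mixture on both sides.

Running might also change the arithmetic itself. Scoring against the child's own answers prevents a calculation error from being counted as forgetting. Faster calculation could still improve recall by shortening the wait, but that would be a real effect on task performance, which is the stated question. It would matter only for a narrower claim about storage capacity.

Finally, 90 children per group give a standard error of about 0.15 standard deviations, and thus about 80% power for a difference of 0.42. The study is suited to moderate effects, with the confidence interval showing which smaller ones remain possible. Randomising within classes protects against class differences, and blinding protects against testers' expectations.

None of these considerations calls for a change. The study can run with the lists and pooled score as they stand.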